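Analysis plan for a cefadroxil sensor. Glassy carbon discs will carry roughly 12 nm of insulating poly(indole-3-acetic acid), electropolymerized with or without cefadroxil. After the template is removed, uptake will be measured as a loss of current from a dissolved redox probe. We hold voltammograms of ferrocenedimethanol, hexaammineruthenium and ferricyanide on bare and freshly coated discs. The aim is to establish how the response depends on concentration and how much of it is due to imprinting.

The primary probe will be 10 mM ferricyanide in pH 7.4 phosphate buffer, because binding is visible only if the extracted film still hinders the probe. Extraction leaves the film thinner and more porous, so the other two probes may give large peaks that ignore rebinding. Blocking by fresh coatings will therefore play no part in the choice.

Peaks will be recorded bare, coated, after 30 minutes in stirred 0.1 M NaOH (I₀), and after about 30 minutes in stirred, probe-free sample (I), with identical rinses. I₀ must rise substantially yet remain clearly below bare. Full recovery will be treated as a sign of an unsuitable probe or a damaged film.

The outcome is S = (I₀ − I)/I₀. Because the probe ranking rests on one polymer and template, we will verify it by each probe's S and margin over the non-imprinted control.

Using a fresh film per measurement, we will regress S on log concentration over 10–1000 nM for both film types. Similar slopes will indicate a largely nonspecific response. Blanks, spike recovery and cefalexin cross-reactivity will also be reported.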